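Dear colleague,

A hasty reader, seeing skin nerves change after a gene is deleted with the mouse driver Cdh5-CreERT2, would conclude that blood vessels shape nerves. The driver is famous for targeting vessel lining. In skin, though, it also acts in the cells that wrap nerves, and these may be responsible.

Flies offer a companion case. Silencing calcium entry genes with the heart driver 4xhand-GAL4 shortens life, but also damages wings, probably because the driver works in small pumps at their bases. Deaths due to bad wings get charged to the heart. Each tool is known for one population, which then receives credit for everything it touches.

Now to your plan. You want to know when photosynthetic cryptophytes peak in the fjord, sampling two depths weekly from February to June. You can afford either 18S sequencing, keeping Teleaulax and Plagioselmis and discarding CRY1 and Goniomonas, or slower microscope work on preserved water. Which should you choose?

The first route rests identity on a single tag, whose other bearers in your water are unknown. The genus name is your driver, and cryptophytes without chloroplasts would be your nerve sheaths. In reservoir water such cells can be abundant, and appear to be classified with photosynthetic relatives. Whether fjords have them in quantity needs checking, but they could make your bloom look earlier or longer than it is. A geneticist can switch drivers, whereas you have no sequence label known to separate them.

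Choose the microscope, because discarding CRY1 and Goniomonas doesn't establish that the remaining reads come from phototrophs. Count and measure chloroplast-bearing cryptophytes in Lugol's samples. Also collect fixed cells on 0.8 µm filters within 24 hours, hybridise with a general cryptophyte probe checked against marine lineages, and score each for chloroplast fluorescence, which should reveal any colourless population. Draw each depth's curve from the plastid-bearing cells alone.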